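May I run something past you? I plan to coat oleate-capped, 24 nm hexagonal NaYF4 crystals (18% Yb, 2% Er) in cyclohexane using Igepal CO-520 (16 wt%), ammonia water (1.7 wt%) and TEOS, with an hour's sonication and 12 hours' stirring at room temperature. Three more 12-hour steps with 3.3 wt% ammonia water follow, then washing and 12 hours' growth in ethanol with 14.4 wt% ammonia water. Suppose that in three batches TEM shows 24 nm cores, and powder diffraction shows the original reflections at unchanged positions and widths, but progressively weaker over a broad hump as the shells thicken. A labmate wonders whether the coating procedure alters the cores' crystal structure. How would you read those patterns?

Let's draw a crystalline core inside a growing silica shell and ask what each contributes. The core gives Bragg reflections, whose positions report the lattice spacing and whose widths report crystalline domain size and strain. Silica grown from TEOS at room temperature is amorphous, so it gives a broad hump, at roughly 22° in 2θ with copper radiation.

Could the long ammonia treatments be damaging the cores? NaYF4 can slowly lose ions in water, so etching is a fair thought. But here the medium is mostly cyclohexane or ethanol, and substantial etching would leave smaller or hollowed cores in TEM. An amorphous outer layer would shrink the crystalline domains and broaden the peaks, while conversion to the cubic phase would add reflections. We see none of these. To explain the fading by damage, we would need some cores to lose all their order while keeping their size, and the rest to remain untouched. That is implausible under such mild conditions.

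Now let's size up simple dilution, taking rough densities of 4.2 g/cm³ for the core and 2 for silica. A 10 nm shell makes a 44 nm particle with about six times the core's volume, so the core is only about 30% of the mass. At 100 nm overall diameter, it is about 3%. The same amount of powder thus contains far less crystal as the shells grow, which readily accounts for weaker peaks over a stronger hump.

We should read the patterns as intact hexagonal NaYF4 cores increasingly diluted by amorphous silica. Unchanged positions indicate the same lattice, unchanged widths indicate the same crystallite size, and TEM agrees. Nothing here suggests that the coating procedure alters the cores' crystal structure.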